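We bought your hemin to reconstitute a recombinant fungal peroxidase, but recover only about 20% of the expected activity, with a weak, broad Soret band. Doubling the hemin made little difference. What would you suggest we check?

My best bet is that much of the apoprotein is misfolded, since extra hemin barely helped. Fungal peroxidases generally need correct disulfides and bound calcium.

- For a secreted class II enzyme, screen refolding at 0.1 mg/mL protein, pH 8 to 9.5, with 5 mM calcium chloride, 0.5 mM oxidized glutathione, 0.1 mM DTT and 0.2 to 2 M urea.
- Aggregated hemin also incorporates poorly. Dissolve it fresh in 0.1 M NaOH, add 1 to 2 equivalents slowly, and incubate overnight at 4 °C.
- Excess hemin broadens the spectrum, so remove it by gel filtration before measuring Soret/A280.

To distinguish these, test your hemin with apomyoglobin: a sharp 409 nm peak points to your protein. If refolding remains poor, isolate the active fraction by anion exchange or try secretion from Pichia.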